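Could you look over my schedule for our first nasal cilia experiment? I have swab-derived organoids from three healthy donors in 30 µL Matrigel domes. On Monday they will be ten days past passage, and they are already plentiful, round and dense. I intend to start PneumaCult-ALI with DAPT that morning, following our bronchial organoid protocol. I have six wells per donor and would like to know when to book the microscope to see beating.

Book it for 10–14 days after Monday, but spend the first four days making the organoids hollow. Lung protocols can start differentiation immediately because those organoids already have lumens. Most nasal organoids are solid however well they grow. Their ciliated surface would face inward, so they probably lack space for cilia and can finish differentiation almost motionless.

1. On Monday, day 0, photograph each well. Record the proportion of hollow organoids and their lumen diameters.
2. Replace the expansion medium with Advanced DMEM/F-12 plus 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. Add no growth factors or inhibitors, and keep the DAPT in the freezer for these wells. This is the change that matters most.
3. Keep two wells per donor on your original schedule. The case for pretreatment rests on one laboratory's qualitative observations, and experience elsewhere is mixed, so you should test it in your own hands.
4. On Wednesday, refresh the plain medium.
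5. On Friday, repeat your measurements. Both the hollow proportion and lumen size should have risen. Change to complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, plus 10 µM DAPT. Feed on alternate days.
6. On days 10–14, inspect the inner edges at about 400×. Report beating organoids as a fraction of all those present, since filming only the best would disguise a failed well. Mature cultures hold for roughly two weeks, so choose one early measurement day for all donors.
7. Confirm differentiation with acetylated tubulin staining, or with increased FOXJ1 and SNTN expression relative to expanding organoids.

If little moves, check for missing lumens before giving DAPT more time. Should one donor stay solid, try several pretreatment lengths beside a direct switch, bearing in mind that durations other than four days are unvalidated.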